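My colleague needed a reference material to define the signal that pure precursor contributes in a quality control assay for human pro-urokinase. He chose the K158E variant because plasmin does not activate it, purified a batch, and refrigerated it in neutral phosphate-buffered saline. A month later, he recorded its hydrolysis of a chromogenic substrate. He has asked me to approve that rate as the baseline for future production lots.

I would not approve this baseline, because it could let partly activated lots pass. Although K158E resists plasmin, it can still be cleaved after residue 158, apparently by urokinase itself. A month of refrigeration may raise its activity severalfold. Running the old stock through a sizing column will not rescue it, since the two-chain enzyme elutes with the precursor.

He should make another batch and put it into buffer containing 10 mM benzamidine directly after dialysis. Immediately before each session, he should exchange one portion into inhibitor-free buffer by size exclusion, measure it at once beside a blank and a two-chain standard, and throw away the remainder. Any concentrating belongs before the column, while the protein is inhibited.

Each session also needs reducing and nonreducing gels. Bands near 36 and 24 kDa upon reduction reveal activation.

Support for cleavage of this mutant is modest, and benzamidine has no established shelf life for this use. He should therefore compare every session with the fresh material and replace the reference when its rate climbs beyond replicate error.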